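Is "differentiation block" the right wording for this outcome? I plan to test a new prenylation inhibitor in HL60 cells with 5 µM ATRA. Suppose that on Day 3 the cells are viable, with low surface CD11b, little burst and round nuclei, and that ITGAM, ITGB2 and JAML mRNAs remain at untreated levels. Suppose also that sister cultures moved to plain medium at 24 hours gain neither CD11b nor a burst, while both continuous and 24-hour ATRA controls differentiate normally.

Yes, that outcome would justify calling a block.

The reason people hesitate over such claims is L-778,123. In HL60 cells given 5 µM ATRA, continuous exposure to that drug holds down surface CD11b, burst and lobulation while granulocytic mRNAs climb strongly. Removing both compounds after the first day lets the markers and burst appear by Day 3. Staining, burst and morphology under continuous drug thus miss a program that is under way.

Your scenario already contains the evidence that separates it from that case. The three transcripts are not induced, and taking the compound away brings no recovery. The cells are alive, and the controls show that even the short ATRA exposure is enough to induce them. You do not need to identify the inhibitor's mechanism to describe this result.

Present the expression and medium-change data alongside the flow cytometry, give the dose and timing, and state that the compound blocks ATRA-induced granulocytic differentiation of HL60 cells under those conditions.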